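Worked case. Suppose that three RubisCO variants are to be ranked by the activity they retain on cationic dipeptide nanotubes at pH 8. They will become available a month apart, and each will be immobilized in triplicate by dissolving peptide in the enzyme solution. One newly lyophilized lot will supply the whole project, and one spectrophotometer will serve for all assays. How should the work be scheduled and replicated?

Begin with what each sample encounters. The carrier forms in the enzyme's presence, so the enzyme is exposed to unassembled material. Whenever a precursor acts differently from its product, the outcome depends on their proportions, and those can drift without any change in chemical composition.

Here the precursor is dipeptide monomer, which inhibits RubisCO, whereas the finished tubes bind it with little harm. Tubes can also form in the stored powder. The last variant may therefore meet less monomer than the first, and appear better simply because it came later. Triplicates would not reveal this, since all three share that day's powder. Nor can one correct for age, because aging is inconsistent.

The schedule must allow for assembling the tubes and removing monomer before any enzyme is added. For each variant, set aside five days. On Monday, dissolve the peptide at 10–20 mM in enzyme-free buffer, sonicate briefly and leave it at room temperature. On Thursday, centrifuge for one hour at about 400,000 g and 4 °C, and replace the supernatant with fresh buffer. Combine 0.8 mg/mL tubes with 0.5 mg/mL enzyme and keep them at 4 °C for 16–20 hours. On Friday, pellet, resuspend and divide the total activity by that of a matched free-enzyme control. Make each replicate a separate assembly, and confirm the ranking with an independent peptide lot.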